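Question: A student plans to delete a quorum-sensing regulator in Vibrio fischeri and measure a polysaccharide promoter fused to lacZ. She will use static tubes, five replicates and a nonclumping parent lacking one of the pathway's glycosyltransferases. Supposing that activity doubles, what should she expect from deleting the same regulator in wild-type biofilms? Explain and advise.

Model answer: The prediction crosses from an engineered stock to a normal one. Engineering can have consequences beyond its purpose, which are then mistaken for experimental effects. Certain Bacillus hosts, for instance, retain vector fragments from their construction and can test positive for a plasmid they never received.

Here the engineered feature is blocked polysaccharide synthesis, and assuming the same doubling in wild type risks overstating repression.

She should be prepared for almost no increase. A matrix deletion can create a twofold regulator effect that is negligible in intact cells, although this is known for just one regulator and promoter, and its cause is unproven. She should assay wild type, both single mutants and the double mutant together in static culture, homogenize whole cultures, and report fold and absolute changes for each background. Her conclusion about normal biofilms must come from the matrix-intact pair.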